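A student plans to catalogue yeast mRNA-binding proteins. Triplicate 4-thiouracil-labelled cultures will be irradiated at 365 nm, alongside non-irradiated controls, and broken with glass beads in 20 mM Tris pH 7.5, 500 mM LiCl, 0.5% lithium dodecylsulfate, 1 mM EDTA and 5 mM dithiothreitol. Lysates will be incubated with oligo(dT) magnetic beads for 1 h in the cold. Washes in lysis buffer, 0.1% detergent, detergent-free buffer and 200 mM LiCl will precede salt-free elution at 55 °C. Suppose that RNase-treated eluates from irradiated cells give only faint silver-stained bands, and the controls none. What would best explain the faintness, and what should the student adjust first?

Bands that appear only after irradiation suggest that capture is specific, so the question is where yield is limited. Photocrosslinking attaches protein to only a small fraction of bound sites, and these denaturing washes remove nearly everything else. At 365 nm, crosslinking also depends on 4-thiouracil incorporation, which competing uracil reduces, and on light reaching the cells through any medium or dense suspension.

Poor RNA recovery is the main alternative. Yeast poly(A) tails are short, but generally long enough to bind oligo(dT) in 500 mM LiCl and survive a cold 200 mM wash. Lithium dodecylsulfate stays soluble in the cold and suppresses RNases, so the buffer is unlikely to cause a major loss. Incomplete breakage could reduce yield, but microscopy and measurement of eluted RNA before digestion would readily reveal this.

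The likeliest explanation is therefore the inherently low crosslinking yield, and faint bands are compatible with a successful capture. After confirming that the eluates contain intact mRNA, the student should first optimize crosslinking by titrating the 365 nm dose on washed cells in a thin, chilled layer, and ensuring that labelling uses low-uracil medium. More culture and beads can then supply enough protein for mass spectrometry. The stringent washes should be retained.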